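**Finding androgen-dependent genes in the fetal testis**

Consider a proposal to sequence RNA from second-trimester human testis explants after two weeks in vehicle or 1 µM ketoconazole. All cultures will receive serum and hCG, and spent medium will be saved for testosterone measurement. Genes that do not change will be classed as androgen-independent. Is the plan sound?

The classification fails unless testosterone falls. Ketoconazole lowers it in such explants without hCG, but adding hCG can leave no clear decrease, although evidence is sparse and laboratories disagree. Before sequencing, run vehicle and drug with and without hCG on tissue from at least three fetuses. Calculate 100 × (1 − drug/matched vehicle) for early and late testosterone. Remove hCG if it weakens suppression and controls remain productive without it. Even then, expect a fall of only about a third, so do not class unchanged genes as androgen-independent.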